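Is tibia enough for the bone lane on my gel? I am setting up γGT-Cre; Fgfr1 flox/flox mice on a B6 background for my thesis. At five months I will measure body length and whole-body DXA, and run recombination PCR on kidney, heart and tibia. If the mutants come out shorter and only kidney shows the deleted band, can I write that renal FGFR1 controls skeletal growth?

No, because a tibia cannot speak for the backbone. In this cross, long bone tests negative while spine gives an excision signal, though that signal rests on very little evidence. The malformations are well established: curly tails in most mutants, and wedged, fused or otherwise deformed vertebrae in somewhat under half. Nobody knows whether local deletion, tubule dysfunction or the transgene causes them.

Add a spine lane. Use separate kidney, spine and tibia samples from several Cre-positive flox/+ mice, so that no inherited deleted allele supplies the band, and include Cre-negative controls. Then look at all the tails and X-ray all the spines, since a few mice could easily look normal. Score Cre-only animals too, and report frequencies by genotype. Present limb measurements on their own, with mineral and hormone results.

If you find spinal excision or deformity, describe length and whole-body DXA as potentially confounded and leave the causal sentence out. Your next experiment to try would be another proximal tubule driver that is negative in spine.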